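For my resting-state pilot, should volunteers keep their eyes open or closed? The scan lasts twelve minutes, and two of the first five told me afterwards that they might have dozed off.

Have them keep their eyes open, looking at a fixation cross. People fall asleep more readily with their eyes closed, and sleep changes connectivity enough to pass for a group difference. Dozing is common in a twelve-minute scan, and self-report tends to underestimate it.

For the next volunteers, I would do the following:

1. Show a small light cross on a dark grey background, with the same room lighting for everyone. Provide MR-safe glasses if needed.
2. Read a standard instruction, such as "Rest your eyes on the cross, blink normally, let your mind wander and try to stay awake." Mentioning blinking stops people straining to stare.
3. Split the scan into two six-minute runs and talk to them in between. Sleep becomes more likely with uninterrupted time, so this helps without costing data.
4. Put rest early in the session, before tiring tasks, and avoid the slot after lunch where you can.
5. Watch their eyes with an eye tracker or MR-compatible camera. Decide beforehand what triggers a repeat, for example any closure longer than about ten seconds.
6. After each run, ask whether they slept and collect a Karolinska Sleepiness Scale rating. Record the previous night's sleep and that day's caffeine too.

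Eyes closed is the better choice if you must match an existing eyes-closed dataset or your participants cannot comfortably fixate. If you have no display, eyes open with a cross taped within view works well. For children or very sleepy patients, a calm film such as Inscapes improves wakefulness and reduces motion, although the results are no longer directly comparable with rest.

Flag the two possible sleepers and compare the first and second halves of their scans. Growing global signal fluctuations and stronger visual and sensorimotor connectivity would suggest drowsiness, though they cannot prove it. All five scans remain useful for checking image quality, but avoid pooling across eye conditions if you switch.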